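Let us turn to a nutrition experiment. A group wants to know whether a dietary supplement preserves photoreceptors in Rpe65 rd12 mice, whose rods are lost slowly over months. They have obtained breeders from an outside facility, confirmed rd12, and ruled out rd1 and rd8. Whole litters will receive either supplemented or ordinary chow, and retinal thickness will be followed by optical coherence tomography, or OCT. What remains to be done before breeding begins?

Most people would pair the mice now, taking the negative rd1 result to mean that Pde6b is normal. But that assay examines exon 7, and the rd10 mutation sits in exon 13. It has been found in a commercially sourced colony of another slow model, rd6, where homozygotes lose the outer nuclear layer by six weeks. That is thin evidence, and it does not tell us whether rd12 stocks carry it. Still, rd10 causes rapid degeneration by itself, and checking costs one amplicon per founder.

Consider the stakes. Two carriers give about one-quarter homozygous pups. Put their litter on ordinary chow, and a useless supplement may look protective.

So begin with the step that matters most. Before pairing, amplify exon 13 from every founder and Sanger sequence c.1678C>T. On the coding strand, a lone C is wild-type, C and T together identify a carrier, and a lone T identifies a homozygote.

Next, breed only rd12 homozygotes that are clear of rd1, rd8 and rd10. Replace carriers, or cross them to noncarriers and select clean rd12 homozygotes among the descendants. Store founder DNA and test each new import.

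Then scan the first litters by OCT at four and six weeks, because a panel finds only what you put on it. A few pups with detachment or far thinner retinas than their siblings suggest a second mutation. Stay alert in later generations, when carriers may meet for the first time.

Finally, if you cannot explain such pups, resist picking a gene from the picture. Sequence whole genomes of affected and unaffected relatives at roughly 30-fold coverage. Where an affected-by-unaffected mating gives both kinds of offspring, filter twice. For a recessive cause, keep variants homozygous in affected mice and heterozygous in unaffected ones. For a dominant cause, keep those heterozygous in affected mice and absent from unaffected ones. Examine coding variants first, and confirm candidates in further animals.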